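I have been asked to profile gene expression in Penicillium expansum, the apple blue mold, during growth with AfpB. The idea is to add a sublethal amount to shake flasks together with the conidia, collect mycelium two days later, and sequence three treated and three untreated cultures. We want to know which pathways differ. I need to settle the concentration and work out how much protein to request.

My instinct is to use a quarter of the plate MIC, but that fails badly in a relative. With AfpB present from inoculation, a strain of P. digitatum gives no measurable flask growth at 48 hours at MIC/16, and loses around 95% of its biomass at MIC/130. I can't assume P. expansum does likewise, but it is reason enough to look.

I'll use one protein batch and one spore suspension for a plate MIC and four flasks: no protein, MIC/4, MIC/32 and MIC/256. Medium, volume and shaking will match the sequencing cultures, and I'll weigh everything on day two.

If MIC/4 supplies enough mycelium, I'll stay close to it. If it doesn't, and the control is healthy, my first attempt will be replicated twofold dilutions down from the lowest dose that fell short.

Briefly treating pregrown mycelium would address the acute response, whereas my assignment is continuous exposure, including any effects of stunting. I'll request protein for the pilot now and size the main order from those weights.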